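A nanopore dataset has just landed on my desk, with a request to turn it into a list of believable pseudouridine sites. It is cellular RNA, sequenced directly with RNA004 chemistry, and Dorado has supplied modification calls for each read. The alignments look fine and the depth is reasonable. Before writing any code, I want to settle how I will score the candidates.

I should score each site as Dorado's modified fraction minus its centred 9-mer's false-positive rate in unmodified, in vitro transcribed RNA processed identically. I'll exclude variants, require 20 classified reads matching the reference, and keep scores of at least 20%. I won't demand U-to-C miscalls, because RNA004 often barely shows them at real sites. I won't count Cs as modified either, since they may be variants or mismapped reads. High confidence needs independent confirmation. Reports elsewhere conflict, so I must check key contexts with matched modified and unmodified oligonucleotides.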